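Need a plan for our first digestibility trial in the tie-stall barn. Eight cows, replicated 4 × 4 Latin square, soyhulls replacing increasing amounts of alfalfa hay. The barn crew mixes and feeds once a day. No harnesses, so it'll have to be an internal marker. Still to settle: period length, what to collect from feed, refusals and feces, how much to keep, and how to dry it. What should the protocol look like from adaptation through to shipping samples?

I'd run four 21-day periods, with 16 days of adaptation and five of collection, using uNDF240 as the marker.

1. Reserve one lot each of hay and soyhulls, and balance sequences for carryover. Switch diets over three days and feed for 5 to 10% refusals.
2. On days 17 to 21, weigh feed and refusals per cow. Keep 500 g of each TMR and ingredient daily, plus 10% of each cow's refusals to correct for sorting.
3. On days 19 to 21, take eight 200 g rectal grabs per cow, nine hours apart, starting at 3 am. This covers every third hour of the clock, which matters because marker concentration cycles with once-daily feeding. On a dry ration fed each morning, grabs taken only in the first four hours after feeding tend to understate fiber and protein digestibility.
4. Freeze at −20°C. Within each period, pool feeds by type, refusals by cow, and equal weights of feces by cow.
5. Dry about 500 g of each composite in thin layers at 55°C in forced air to constant weight, usually 48 to 72 hours. Record wet and dry weights. Hotter drying inflates fiber values.
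6. Grind to 1 mm, ship 50 g and keep the remainder. Submit everything together for dry matter, ash, protein, aNDFom and uNDF240om.

Have the lab run the TMR marker in triplicate, since soyhulls contain little uNDF and any error there affects every cow on that diet.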